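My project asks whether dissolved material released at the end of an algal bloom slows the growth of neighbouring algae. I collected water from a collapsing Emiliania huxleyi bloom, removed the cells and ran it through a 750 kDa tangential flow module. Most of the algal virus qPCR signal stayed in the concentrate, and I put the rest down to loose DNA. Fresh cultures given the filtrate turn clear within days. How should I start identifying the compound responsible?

That leftover qPCR signal could be intact virus, which would multiply in your cultures and clear them without any compound being involved. Large virions are not guaranteed to stay behind a nominal cutoff. With oyster herpesvirus, roughly one part in twenty can get past 750 kDa fibres and still kill injected susceptible animals about as effectively as the starting material.

Before doing any chemistry, send 10 ml through 750, 500 and 300 kDa in succession, concentrating tenfold at each stage and sampling each permeate. Bring the fractions back to the original volume with virus-free seawater. Measure genome concentrations and multiply by the volume added to obtain the dose per flask. Look for particles with SYBR Gold on 0.02 µm filters, bearing in mind that phages stain too.

The deciding test is to give susceptible algae each fraction, alongside feed and seawater controls, and watch for lysis with rising viral copies. Use the widest cutoff whose permeate causes no infection, and confirm it on directly filtered water. The provisional choice for the oyster virus is 500 kDa, but yours may differ.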